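Glance at a flask of thriving white blood cells infected with Theileria, and you might decide that your drug had failed, since the parasite drives their growth. Count the parasites, though, and you may find them much reduced. Perhaps enough remain to keep the cells dividing.

Now picture a rat recovering from spinal injury. You place it on a turning rod, it declines to hold on, and you write down zero, whatever its legs can do. The drug had to halt the host, and the rat had to cooperate. Each test attached a condition.

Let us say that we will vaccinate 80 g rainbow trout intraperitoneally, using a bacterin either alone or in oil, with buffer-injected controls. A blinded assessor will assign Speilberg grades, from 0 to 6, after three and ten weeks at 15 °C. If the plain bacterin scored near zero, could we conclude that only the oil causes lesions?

Ask what condition is attached this time, because cases that fail it will disappear. To register, pigment must accompany severe adhesions, at grades 5–6. Adhesions are our halted host or willing rat. But trout form pigment without them, in very roughly half of fish three weeks after plain bacterin, on limited evidence. We could be acquitting the bacterin wrongly.

So give pigmentation and adhesions a 0–3 score each, and look at the fat under the injection site. Then go after what even those scores miss. Check for swollen, fluid-filled bellies, and stain sections with martius scarlet blue for fibrin, reading them against your controls.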